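A cell biologist would naturally expect complete medium to give the fairest test. Yet engineered mammary cells given constant growth supplements can form colonies with or without the tumour suppressor p53. Three days without supplements exposes the difference, possibly by creating stress. Generous conditions can make an important component look idle.

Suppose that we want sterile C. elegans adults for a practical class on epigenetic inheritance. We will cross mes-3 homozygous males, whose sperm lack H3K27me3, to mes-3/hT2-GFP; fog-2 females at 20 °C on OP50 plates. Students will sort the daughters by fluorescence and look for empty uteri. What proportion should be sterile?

The plan assumes that a defect will show in a background chosen for convenience, where the missing component may never become limiting. Like complete medium, these mothers could erase the contrast, teaching students that sperm marking does nothing. No proportion can be promised.

The sterility is reported to need fem-2(ts) as well as mes-3/+ in the mother. Nobody knows why, and fog-2 is an unvalidated replacement. Prepare the class as follows.

1. Maintain mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C.
2. Move L4 hermaphrodites to 24 °C and collect their GFP-positive feminized daughters.
3. Mate these at 15 °C to GFP-negative stock males, using heterozygous brothers as controls, and rear the offspring there.
4. Expect roughly nine-tenths of homozygotes and three-quarters of heterozygotes from unmarked sperm to be sterile. If most are fertile, check mothers and temperatures before invoking zygotic rescue.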